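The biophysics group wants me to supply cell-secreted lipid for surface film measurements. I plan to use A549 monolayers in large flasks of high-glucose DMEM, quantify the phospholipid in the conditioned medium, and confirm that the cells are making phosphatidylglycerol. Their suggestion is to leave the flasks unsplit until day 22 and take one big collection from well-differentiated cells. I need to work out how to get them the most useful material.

I'll base the first batch on day 7. Waiting could give them less secreted lipid and more debris. That risk comes from what unsplit A549 monolayers do in low-glucose DMEM: output per unit protein reaches its maximum near the end of week one, upwards of a third of cells are dead or dying about a week later, and phosphatidylglycerol synthesis is close to zero by day 25. The cultures can look well differentiated regardless.

Would high glucose prevent that? It might, if lack of fuel is the cause, but that is unproven and crowding is also plausible. Neither the day 7 peak nor the safety of a long wait is established for my medium.

Before promising any day 22 material, I'll do a small run:

1. I'll seed dishes at the same density per area as the flasks, for days 4, 7, 10 and 22, plus a day 22 set given daily feeds and extra glucose.
2. Each will spend its closing 48 hours without serum. I'll spin the medium, extract its lipids, and calculate lipid phosphate per milligram of cell protein.
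3. I'll assess nonradioactive companion wells with annexin V and propidium iodide. This matters especially for film work, because membrane lipids from dying cells would go through the extraction along with everything we want.
4. In separate dishes, I'll include 0.5 µCi/mL carbon-14 acetate during the serum-free period and measure its incorporation into phosphatidylglycerol. The phosphate assay cannot tell me whether that lipid is still being made.
5. I'll approve late collection only if one of the day 22 sets matches the best early harvests for secretion, synthesis and survival, and I'll then copy its feeding routine.

Meanwhile, the production flasks will go serum-free on day 5, without isotope, for collection on day 7. If the group needs more lipid, I'll seed more flasks.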